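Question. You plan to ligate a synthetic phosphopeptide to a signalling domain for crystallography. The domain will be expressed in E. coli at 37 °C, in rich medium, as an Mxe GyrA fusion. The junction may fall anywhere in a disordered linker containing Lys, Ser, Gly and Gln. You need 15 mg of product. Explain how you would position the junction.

Model answer. One choice here governs several consecutive steps, whose yields multiply. Optimising a single step can lower the total, especially if the reactivity that helps late in a process consumes material early.

The residue before the intein affects both thiolysis and survival in the cell. Tables favour Lys or Gln, but at this temperature such fusions can be 40–50% hydrolysed by harvest, leaving domain that can never accept the phosphopeptide.

I would end at the native Gly. Although ranked poorly, it can keep premature cleavage under about 10% while giving good thioester recovery. Findings differ among laboratories, so I would prepare a second junction and run six-hour pilots at 25 °C and the intended 37 °C, measuring mass-corrected fusion and free intein bands on a thiol-free gel. I would then cleave with 200 mM MESNA, pH 7.4, for at least 12 hours at room temperature, and confirm the thioester's extra 124 Da.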